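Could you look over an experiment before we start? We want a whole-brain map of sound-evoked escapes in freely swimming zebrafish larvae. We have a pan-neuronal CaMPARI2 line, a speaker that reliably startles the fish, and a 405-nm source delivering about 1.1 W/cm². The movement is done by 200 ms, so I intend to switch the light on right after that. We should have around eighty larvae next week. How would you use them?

The change I would press for is a longer wait. Turn the light on 750 ms after the sound, for 250 ms. Readiness to convert appears to keep building after the fish has stopped, so your schedule would probably yield dimmer maps with more disagreement between animals.

Reports from different groups conflict, so spend this batch establishing the timing on your rig. Assign about ten larvae each to onsets of 250, 500, 750 and 1,000 ms. Add a control group whose pulse ends exactly when the sound starts. Give every fish about 100 pairings, leaving 45 s between them. Your irradiance is suitable.

Write down the auditory and reticulospinal regions you expect before looking at any images. Align the brains to an atlas, obtain regional red/green ratios (R), and score each as log2(R / median control R). Adopt the delay with high, tightly grouped scores, which will likely be 500 or 750 ms.

Finally, make sure the light schedule doesn't alter escape frequency, and inspect the green channel, because your line may omit the Mauthner cells.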